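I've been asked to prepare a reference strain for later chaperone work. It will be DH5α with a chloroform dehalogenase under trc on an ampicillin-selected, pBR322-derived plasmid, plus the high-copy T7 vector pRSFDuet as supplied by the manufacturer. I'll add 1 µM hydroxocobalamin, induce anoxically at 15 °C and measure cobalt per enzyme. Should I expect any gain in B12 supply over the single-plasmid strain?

Plasmid incompatibility isn't an issue, since these origins coexist and the markers differ.

What catches my eye is a many-copy element presumed inactive because its driver is missing. Weak residual expression can matter in that arrangement. When pRSFDuet carries the uptake operon btuCEDFB, it can roughly double a dehalogenase's cobalt loading and activity in DH5α despite the lack of T7 polymerase, possibly through background transcription.

But that route needs transporter genes on the plasmid, and the manufacturer's vector has none. However much it is transcribed, it cannot encode an importer. Both strains will depend on their chromosomal uptake system.

I therefore have no reason to expect extra B12, and loading will probably be partial in both. Expression from trc in DH5α gives useful activity on native uptake and can outperform BL21(DE3), so I'll build the reference strain as requested.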